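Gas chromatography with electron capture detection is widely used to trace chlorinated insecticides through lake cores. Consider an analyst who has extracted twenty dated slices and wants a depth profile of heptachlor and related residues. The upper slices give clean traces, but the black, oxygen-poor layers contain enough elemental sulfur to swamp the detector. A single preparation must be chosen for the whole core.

Treat the extracts with high-purity copper granules of 10–40 mesh. Copper's reputation for destroying heptachlor comes from fine powder. Coarse granules can be expected to leave roughly 85–90% in a solvent standard, whichever detector follows. Switching to tetrabutylammonium sulfite adds labor without being gentler overall.

After activation in concentrated hydrochloric acid, the granules receive three rinses each of ultrapure water, methanol and finally dichloromethane. Add half-teaspoon portions until new metal remains untarnished, refrigerate overnight, and add more if discoloration resumes. Retain all these conditions, as size may not be the only protection.

Measure recovery of each target in triplicate as 100 × treated/untreated response, both normalized to an internal standard introduced after cleanup. Include a treated blank. Heptachlor recovery well short of 80% calls for inspection of grain size, residual acid and dose.

The evidence is limited to isooctane solutions near 1 ng/µL, well above much electron capture work. Therefore, test a core extract spiked at working levels, deduct its native content, and confirm that the sulfur response has vanished.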